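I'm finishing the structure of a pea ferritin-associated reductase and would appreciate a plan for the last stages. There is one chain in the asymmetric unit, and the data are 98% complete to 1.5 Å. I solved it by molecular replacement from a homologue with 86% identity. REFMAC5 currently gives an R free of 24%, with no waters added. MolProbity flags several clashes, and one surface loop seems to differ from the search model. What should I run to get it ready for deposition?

Your data extend to 1.5 Å, which means you can use conventional refinement with riding hydrogens. I would leave them out if you were using REFMAC5 at worse than 3 Å, where they tend to raise R free by about half a point. There I would also run homologue restraints and then jelly-body restraints to compensate for the shortage of observations. You have ample observations, and restraining to the search model could hold your loop in the wrong place.

1. Keep your existing free set throughout, so that R free remains comparable between rounds.
2. Set MAKE HYDROGEN ALL. The hydrogens add steric information without extra parameters, which should help with your clashes.
3. Run about ten cycles with automatic X-ray weighting, standard geometric restraints and individual isotropic B factors.
4. Inspect the 2mFo−DFc and mFo−DFc maps. Check that every residue differing from the homologue has the correct side chain. If the loop is ambiguous, delete it, refine again and rebuild it into the returning density.
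5. Visit each clash. Correct rotamers, consider flips of asparagine, glutamine and histidine, and model alternative conformations where the density supports them.
6. Add waters at clear difference peaks with sensible hydrogen-bonding partners, after building any cofactor or buffer molecules. Their absence probably explains part of your present R free.
7. Once the model is nearly complete, compare TLS refinement with individual anisotropic B factors. Your resolution is borderline for the latter, so keep them only if R free clearly improves without a large widening of its gap from R work.
8. Alternate rebuilding and refinement until R free levels off and no interpretable difference peaks remain.
9. Run MolProbity and the wwPDB validation report, and check any remaining outliers against the density. Record the use of riding hydrogens when you deposit the coordinates and structure factors.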